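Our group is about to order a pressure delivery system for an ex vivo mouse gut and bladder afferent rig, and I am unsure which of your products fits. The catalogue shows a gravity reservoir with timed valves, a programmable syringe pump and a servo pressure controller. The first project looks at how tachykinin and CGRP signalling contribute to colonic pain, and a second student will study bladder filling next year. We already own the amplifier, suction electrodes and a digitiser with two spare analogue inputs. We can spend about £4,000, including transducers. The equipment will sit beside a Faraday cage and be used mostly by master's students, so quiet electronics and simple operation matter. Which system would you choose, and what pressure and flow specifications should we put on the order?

I would choose the programmable syringe pump with an inline pressure transducer. It handles both colonic ramps and constant-rate bladder filling, and students can run it from saved programs. It is also likely to fit £4,000, but confirm that with a quote including VAT and accessories.

I would put these specifications on the order:

1. Ask for infusion and withdrawal covering about 5 µL/min to 2 mL/min with 1 to 10 mL syringes. Typical starting rates are 100 to 200 µL/min for brief colonic ramps and 20 to 100 µL/min for bladder. Specify smooth delivery at 1 mL/h (about 17 µL/min) for prolonged colonic ramps.
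2. Specify a transducer covering at least 0 to 150 mmHg, accurate to 1 mmHg or better. Colonic ramps usually reach 60 to 80 mmHg, and bladder fills 30 to 50 mmHg, but allow for colonic ramps to 120 mmHg over about ten minutes, since brief ones can miss substance P's contribution to firing. Add a spare if funds allow.
3. Include a bridge amplifier with an output that matches your digitiser, as your nerve amplifier is unlikely to power a transducer. Use one spare input for pressure and the other for a pump marker.
4. Request an adjustable automatic pressure stop or relief valve, set just above your protocol maximum, because a pump keeps pushing against a closed tap.
5. Add low-compliance tubing, three-way taps, cannulae and a manometer for calibration, all rated to at least 150 mmHg.

The gravity system is better if you mainly want rapid, fixed pressure steps at low cost and with minimal noise, but 80 mmHg needs about 1.1 metres of height and it cannot fill at a constant rate. The servo is worth considering if you need identical pressure profiles despite changes in compliance, though it is likely to cost more and need tuning.

Keep the pump and its power supply outside the cage, ground to a single point, and mount the transducer at bath height close to the tissue. Ask for a trial so you can check nerve noise with the motor running. For the tachykinin and CGRP work, log infused volume as well as pressure, since both can alter muscle tone and so change firing indirectly. The prolonged ramp exceeds physiological pressures and is not widely validated, so pilot it with an NK1 antagonist such as 10 µM aprepitant, and check CGRP separately.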